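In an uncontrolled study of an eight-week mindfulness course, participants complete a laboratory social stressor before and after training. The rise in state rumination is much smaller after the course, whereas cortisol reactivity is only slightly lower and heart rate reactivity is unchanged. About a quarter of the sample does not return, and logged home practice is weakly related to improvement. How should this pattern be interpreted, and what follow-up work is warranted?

The pattern shows that completers report a smaller rise in rumination on a second exposure, but it cannot show that mindfulness caused this. My first explanation would be repeating the stressor. In healthy volunteers, the rumination response can nearly vanish on a second exposure weeks later without any training, possibly through lost novelty. Cortisol usually habituates while heart rate responses tend to persist, so the physiology fits simple retesting too.

Next come expectancy and changed reporting, since the course teaches which answers are desirable, and then selective dropout. A real benefit remains plausible, because mindfulness could reduce dwelling without altering arousal. The weak practice association says little either way, as logs are noisy and practice is self-selected.

With the existing data, first compare dropouts and completers on initial rumination and reactivity. Fit a mixed model using everyone, then test how much worse the missing outcomes would have to be to erase the effect. Compare baselines across visits and check any rating taken just before the stressor, since a high early baseline can hide a rise. Examine heart rate and cortisol recovery too, since these should track rumination more closely than peaks do.

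The warranted follow-up is a preregistered randomized trial against an equally credible course, such as health education. About 64 completers per arm gives 80% power for d = 0.5, so recruit roughly 170. Use blinded panels, measure expectancy, add thought probes during recovery and pay for the final visit regardless of course attendance. Give the stressor only after training, since repeating it could leave neither arm with a response to reduce. If resources are tight, first retest an untrained group eight weeks apart to see how much repetition alone explains.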